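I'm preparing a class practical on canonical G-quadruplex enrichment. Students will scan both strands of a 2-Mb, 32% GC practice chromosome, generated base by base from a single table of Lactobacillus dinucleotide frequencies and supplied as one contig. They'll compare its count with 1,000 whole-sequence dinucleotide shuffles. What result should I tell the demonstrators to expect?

A single baseline can mislead when some of the material naturally runs high. Healthy African green monkeys, for instance, look ill by a macaque's standard for bacterial products in the gut wall. Real low-GC genomes often have G-rich patches a kilobase or more across, whose chance motifs look like enrichment unless shuffling stays within 1-kb windows.

But that needs composition to vary between regions by more than chance. Your chromosome comes from one table throughout, so it is no patchier than its shuffles, and the whole-sequence null is correct.

Run it as planned. Expect a small count, possibly zero, within the shuffled range, with no more than about a one-in-twenty chance of p falling below 0.05.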